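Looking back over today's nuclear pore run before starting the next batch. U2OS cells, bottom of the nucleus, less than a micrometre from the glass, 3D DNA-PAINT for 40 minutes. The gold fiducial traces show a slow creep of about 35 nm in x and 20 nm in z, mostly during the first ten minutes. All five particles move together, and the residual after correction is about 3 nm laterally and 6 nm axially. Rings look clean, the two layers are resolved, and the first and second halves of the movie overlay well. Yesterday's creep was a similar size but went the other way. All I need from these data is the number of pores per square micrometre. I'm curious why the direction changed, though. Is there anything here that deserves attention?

Nothing here needs attention, and you can start the next batch with the same settings. A few tens of nanometres of creep over 40 minutes is ordinary. All five fiducials agree, the residuals are tiny beside a pore about 100 nm across, and the resolved layers and matching halves show that the correction worked.

The early creep is most likely thermal or mechanical settling after mounting. Its direction depends on whether the sample started warmer or cooler than the stage, how the holder was seated and which way the stage last moved, so a reversal between days is unsurprising. Waiting ten minutes before acquiring would reduce it, but would not change your counts.

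For the density, you just need to keep the counting consistent:

- Use a flat, in-focus region of the lower envelope, away from the curved rim, and divide by that region's area.
- Apply one rule for incomplete rings and pores touching the boundary, and count in the xy projection so that each pore's two layers score once.
- Report density per nucleus, since variation between cells will far outweigh any error from the remaining drift.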